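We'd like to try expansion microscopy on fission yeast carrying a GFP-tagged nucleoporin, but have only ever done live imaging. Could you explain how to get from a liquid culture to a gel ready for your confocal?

I'd use ultrastructure expansion microscopy (U-ExM), which gives about fourfold expansion in three days. You fix the cells, remove their walls, embed them in a swellable gel and denature them. Denaturation destroys GFP fluorescence, so you'll need an anti-GFP antibody, ideally a polyclonal that works on western blots.

Grow 10 mL to OD600 0.3 to 0.6 and fix in 3.7% formaldehyde for about 30 minutes. Wash, then digest in buffer containing 1.2 M sorbitol and roughly 1 mg/mL Zymolyase 100T for 30 to 60 minutes at 37 °C. Check wall loss with calcofluor against undigested cells, because leftover wall is the usual cause of failure and gives hourglass shapes after expansion. Settle the cells on polylysine-coated 12 mm coverslips and anchor overnight at 37 °C in PBS with 0.7% formaldehyde and 1% acrylamide.

Prepare 19% sodium acrylate, 10% acrylamide and 0.1% bisacrylamide in PBS, wearing gloves because acrylamide is neurotoxic. On ice, add TEMED and then APS to 0.5% each, and immediately lay the coverslip, cells down, on a 35 µL drop on Parafilm. Leave for five minutes, then for an hour at 37 °C in a humid box. Denature for 90 minutes at 95 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 9.

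Wash thoroughly in water, then PBS. Stain with anti-GFP overnight and secondary for three hours at 37 °C, starting around 1:250 in 2% BSA and washing after each. Add a DNA dye, expand in three 30 minute changes of ultrapure water, and measure the diameter.

Mount a blotted piece, cells down, in a polylysine-coated glass-bottom dish to prevent drift, and use a water immersion objective if available. Expect cells about 14 µm wide, with puncta around the nucleus.

If antibody staining is poor, try AcX anchoring with light proteinase K digestion (3 U/mL measured activity, 30 minutes at 37 °C), which retains some native GFP fluorescence but can be dim. For that route, remove walls with Lallzyme MMX (start at 100 mg/mL in sorbitol buffer, pH 5.8, for two hours at 30 °C), since Zymolyase can leave remnants. Leave out protease inhibitors, because Lallzyme's own proteases appear to help cells expand when proteinase K is this low. Protect the GFP by avoiding detergent before wall digestion and adding 0.05% fresh glutathione during gelation to scavenge radicals.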